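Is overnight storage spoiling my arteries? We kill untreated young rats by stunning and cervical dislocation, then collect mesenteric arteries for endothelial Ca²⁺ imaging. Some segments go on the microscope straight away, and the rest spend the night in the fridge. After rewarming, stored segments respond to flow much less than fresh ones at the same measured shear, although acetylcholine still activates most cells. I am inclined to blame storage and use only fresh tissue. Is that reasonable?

Yes, that is the sensible reading. The euthanasia agent becomes a suspect when this pattern follows a pentobarbital overdose, because some brands leave rat carotid endothelium unresponsive to flow while sparing its response to acetylcholine. You use a physical method, so no barbiturate ever reached these vessels, and you have no reason to change how you kill the animals. Compare fresh and stored segments within each rat to estimate the loss, and do your flow experiments on the day of dissection. Keep the delay before imaging similar across your experimental groups.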